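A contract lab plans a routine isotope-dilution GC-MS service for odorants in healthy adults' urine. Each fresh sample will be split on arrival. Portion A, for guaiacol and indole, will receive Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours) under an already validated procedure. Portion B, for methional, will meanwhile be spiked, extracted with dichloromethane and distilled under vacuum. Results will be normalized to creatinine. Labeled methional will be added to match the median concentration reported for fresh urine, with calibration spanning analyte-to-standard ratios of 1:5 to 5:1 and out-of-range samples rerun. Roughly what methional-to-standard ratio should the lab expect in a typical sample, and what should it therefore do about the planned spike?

We start with the methional in the urine on arrival. The spike matches the reported median for fresh urine, so a typical sample begins near 1:1, and we need a gain or a selective loss to move it from there.

The most obvious opportunity is the enzyme treatment. Fifteen hours at 37 °C with a crude snail preparation could release or generate odorants, making a fresh-urine median a poor guide. But that happens only to portion A, after the split. Portion B is processed in the meantime and meets neither the enzyme nor the incubation, so fresh urine is the right comparison.

In portion B, some methional may stay in the aqueous phase, oxidize or be lost during distillation. Because we add the labeled standard before extraction, both forms suffer essentially the same fractional losses once mixed. We lose signal but keep the ratio. Loss before spiking would go uncorrected, although prompt handling leaves little time for it.

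New unlabeled methional would also go uncorrected, and urine contains methionine, which can yield it by Strecker degradation. However, that reaction is favored by heat, and zwitterionic methionine stays overwhelmingly in the water during dichloromethane extraction. Vacuum distillation is mild and leaves nonvolatile precursors behind before the extract reaches the hot injector. We therefore have little reason to expect appreciable formation.

That leaves variation among donors. Hydration can shift concentrations severalfold, and our clients' median may differ somewhat from the reported one. Creatinine normalization comes afterward, so it does not change the ratio the instrument sees. Still, the calibration covers fivefold in either direction, a 25-fold span, and reruns already provide for samples beyond it.

We should expect a methional-to-standard ratio of roughly 1:1, with little risk of a systematic mismatch large enough to matter. The lab should keep the planned spike and proceed.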